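When does matching a standard identify a compound? Extracts of the fungus Trichoderma can give a spot level with the plant hormone auxin on a chromatography plate. The spot may nevertheless be another metabolite, betrayed by staining a different colour and by weakening when the hormone's precursor is supplied.

Mass can deceive as well. Beer brewed from infected barley contains a marker that weighs the same as the plant compound coumaroylserotonin. It is an isomer, with an oxygen placed elsewhere, and it breaks into a different diagnostic fragment. In each case, agreement on one measurement conceals a difference that an independent measurement exposes.

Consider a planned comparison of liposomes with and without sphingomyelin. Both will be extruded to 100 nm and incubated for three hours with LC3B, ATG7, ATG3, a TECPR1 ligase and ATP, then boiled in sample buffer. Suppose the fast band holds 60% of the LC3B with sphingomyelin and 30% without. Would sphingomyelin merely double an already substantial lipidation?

Both percentages rest on migration distance, which pools any forms that happen to move alike. The fast band is the counterpart of the spot or the mass peak, and lipidated LC3B-II is the identity assumed for it. Either figure could be too high. If the 30% contained no conjugate, a strict requirement for sphingomyelin would be reported as a modest preference.

The extra species here is soluble AMPylated LC3B, which ATG7 generates with ATP and which can co-migrate with LC3B-II. A fixed subtraction is unsafe, because productive reactions may consume it.

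Sediment each reaction at about 180,000 × g for 30 minutes before boiling, confirming with a fluorescent lipid that both compositions pellet efficiently. Make the fractions up to equal volumes and run them side by side. Include a control without ATG3, as one without ATP loses both fast species. Compare the liposomes using only the fast pellet band, expressed as a percentage of LC3B in both fractions.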